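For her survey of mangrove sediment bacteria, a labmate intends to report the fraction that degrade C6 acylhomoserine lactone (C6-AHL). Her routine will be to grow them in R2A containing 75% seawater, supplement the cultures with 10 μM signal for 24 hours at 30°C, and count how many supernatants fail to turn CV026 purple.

Her fraction could reach 100% without any bacterial activity, because a day in sterile seawater R2A can itself erase the purple response. I recommend using R2A only for growth. She should pellet day-old cultures, remove the broth, and shake the cells overnight at 30°C in 0.5 mL of phosphate-buffered saline with 10 μM C6-AHL, then plate the supernatants. Although not benchmarked against her routine, this does recover actual degraders. She should carry the same solution through without cells, and count isolates only if it produces a strong halo.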